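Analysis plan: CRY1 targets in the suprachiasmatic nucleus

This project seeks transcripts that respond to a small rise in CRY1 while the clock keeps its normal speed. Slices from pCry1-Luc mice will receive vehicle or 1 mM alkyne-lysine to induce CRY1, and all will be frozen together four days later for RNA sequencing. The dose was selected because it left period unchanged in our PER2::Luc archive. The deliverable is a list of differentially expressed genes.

Sequencing will wait until the dose is requalified, because we expect 1 mM to slow these slices. The archive mice carry a fusion of the CRY1 partner PER2, and tissue with native PER2 appears more sensitive. Adding a provisional 0.7–1 h to the archived null predicts three to four hours of drift by harvest, enough to make many rhythmic genes look differentially expressed.

Because that adjustment has limited support and no proven mechanism, we will first record both lines with one virus batch at vehicle, 0.3 mM and 1 mM. Group size will follow 19 × (SD/effect)² + 1, giving 15 at 80% power for an assumed SD of 0.5 h and a discounted effect of 0.6 h. Lengthening will be verified by persistence across cycles, reversal on washout and calcium imaging in the same slices.

A dose will qualify only if it raises CRY1 and its confidence interval excludes meaningful drift. Otherwise, we will harvest at matched circadian phase and drop the claim that clock speed was unchanged.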